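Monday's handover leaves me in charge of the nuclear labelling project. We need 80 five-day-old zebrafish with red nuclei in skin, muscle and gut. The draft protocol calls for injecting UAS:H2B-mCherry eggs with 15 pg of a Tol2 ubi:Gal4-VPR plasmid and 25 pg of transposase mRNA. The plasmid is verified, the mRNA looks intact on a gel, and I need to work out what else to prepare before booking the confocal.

I should rebuild this around QF-VPR and a QUAS reporter before booking anything. The Gal4 DNA-binding domain makes a VPR driver much more toxic when it is integrated and expressed everywhere. As drafted, I would expect almost no living larvae on imaging day, against a majority with QF-VPR.

The arithmetic settles it. Eggs to inject equals 80 divided by the fraction that end up healthy and red. If that were a half, I would need 160 plus a margin. As it approaches zero, no amount of injecting is practical, and the odd survivor probably has too little driver anyway.

QF-VPR also harms fish at high doses, and the dose guidance rests on one group's work. I will therefore titrate it at 1, 3, 7.5 and 15 pg, checking health and nuclear brightness through day five. Every dose gets transposase, because leaving it out can make a toxic driver look harmless. I also want transposase alone and a frameshifted driver with transposase. If both stay healthy, I can attribute losses to the expressed protein.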